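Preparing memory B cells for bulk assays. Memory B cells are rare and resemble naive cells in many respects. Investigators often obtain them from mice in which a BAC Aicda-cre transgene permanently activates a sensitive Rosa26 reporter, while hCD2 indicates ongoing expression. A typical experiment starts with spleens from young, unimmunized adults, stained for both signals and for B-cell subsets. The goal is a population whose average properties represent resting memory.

Collecting every mature reporter⁺hCD2⁻ cell may yield a largely naive sample. Weak Aicda expression during development can label several percent of B cells without detectable hCD2, enough to outnumber true memory. Excluding CD93⁺ cells removes the transitional stage but spares its mature descendants. Cre-negative controls reveal nothing, because the recombination is real.

The extent varies between laboratories and should be measured for each driver, reporter and age. In each mouse, determine the labeled fraction of T2 cells, b, and of mature non-germinal-center cells, f. Given stable labeling and equal survival, b/f approximates the developmental share. When the two fractions are similar, the label scarcely selects for memory.

Resting labeled B cells should thus serve only as a parent population. From it, sort IgM⁻IgD⁻ cells, preferably verified as IgG⁺ or IgA⁺. For unswitched memory, exclude marginal zone cells and separately collect IgM⁺ cells expressing CD73, CD80 or PD-L2. Report the loss of marker-negative memory. If yields are inadequate, pool animals, or immunize, wait at least four weeks and add an antigen probe.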